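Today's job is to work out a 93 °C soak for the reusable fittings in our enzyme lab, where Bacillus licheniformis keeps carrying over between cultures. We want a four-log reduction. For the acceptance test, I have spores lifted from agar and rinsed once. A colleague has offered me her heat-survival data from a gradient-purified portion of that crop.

Sharing a crop does not make our stocks interchangeable. In B. subtilis and B. cereus, lightly washed spores, especially from agar, outlive purified ones in hot water, and matching core water, calcium dipicolinate and germination cannot rule that out. My species is outside that limited evidence, but borrowing her timing risks undertreating.

I'll count survivors of my once-rinsed stock over time in the soak liquid at 93 °C and find where they fall ten-thousandfold. After allowing for heat-up and batch differences, I'll confirm with that stock inside the coldest fitting.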